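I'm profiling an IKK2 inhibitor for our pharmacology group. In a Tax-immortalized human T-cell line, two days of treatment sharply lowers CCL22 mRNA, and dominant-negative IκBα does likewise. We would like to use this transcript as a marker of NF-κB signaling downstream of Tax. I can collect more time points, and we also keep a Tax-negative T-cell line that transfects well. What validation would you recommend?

First find out whether your treated cells still contain Tax. Its stability in T cells can depend on NF-κB, and prolonged inhibition may eliminate most of it. Any Tax-driven transcript could then decline. Dominant-negative IκBα and NF-κB-defective mutants are open to the same objection, even with an NF-κB-independent Tax promoter.

Not every group sees this, so run quantitative, unsaturated Tax blots on the cultures used for CCL22. Measure Tax mRNA as well, although it can understate or miss the protein loss. Stable protein would clear this objection.

If Tax declines, sample early and see whether nascent CCL22 RNA drops first. Then match Tax levels in your transfectable line, provided Tax induces CCL22 there. Vary wild-type plasmid at constant total DNA without drug, and relate induction to measured protein. For drug-treated transfectants, compute (measured fold change − 1)/(fold change predicted at that Tax level − 1).

Values substantially below one support your marker, though only directly in that line. Values near one mean it could merely track Tax abundance. Disregard samples whose predicted induction is barely above background.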